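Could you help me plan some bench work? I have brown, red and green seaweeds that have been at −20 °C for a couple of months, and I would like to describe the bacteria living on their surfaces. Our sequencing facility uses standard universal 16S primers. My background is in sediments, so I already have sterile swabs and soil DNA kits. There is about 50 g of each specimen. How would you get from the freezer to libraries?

I would wash the bacteria off and separate them from algal material before lysing anything. Swabs damage the seaweed's outer cells, and your primers will amplify the chloroplast DNA that escapes. Grinding releases it too, along with PCR inhibitors. Washing can reduce the carryover even after freezing.

1. Thaw the specimens, discard holdfasts and growth zones, and cut 1.5–5 g into evenly sized pieces.
2. Immerse them in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes loosen biofilm that buffer alone mostly leaves attached. Test any substitute first, since DNA from burst bacteria will not pellet.
3. Shake at 180 rpm and 25 °C for two hours.
4. Spin the liquid for 15 minutes at 300 × g and transfer the supernatant, leaving the algal debris behind.
5. Spin that supernatant for 10 minutes at 10,000 × g and 4 °C, and keep the pellet.
6. Extract without beads, as your soil kits may give more chloroplast reads and less consistent profiles. Start with GeneJET Genomic in general, but with QIAamp Fast DNA Stool for kelp. With so much alginate present, a barely measurable clean extract can outperform a concentrated one.
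7. Run PCR on neat, 1:10 and 1:100 extracts. Purify further if only the dilutions amplify, and sequence reagent blanks because low yields magnify contamination.

Support for this comes from only a few species, and green algae may show no chloroplast benefit. Pilot three pieces of each species, comparing bacterial read counts, the proportion of taxa found in all three, and the chloroplast fraction, f. Where host fluorescence allows, SYTO9 staining before and after washing will show whether cells came off.

Order total reads equal to your bacterial target divided by (1 − f). For reds, be prepared to lose roughly two-fifths. Keep recovery consistent across comparisons, since it shifts abundances and we do not know which method is most accurate.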